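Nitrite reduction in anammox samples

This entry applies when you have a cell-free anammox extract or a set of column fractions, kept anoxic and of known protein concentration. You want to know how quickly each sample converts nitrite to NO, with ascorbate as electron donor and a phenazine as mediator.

1. Make up anoxic 200 mM phosphate, pH 6.2, with 1 mM ascorbate and 0.2 mM phenazine ethosulfate. Avoid lower pH, which encourages abiotic reduction.
2. Use 20–40 µg extract protein per mL, or fractions at one-sixth of the volume. Include enzyme-free blanks to measure background loss.
3. Add nitrite to 0.5 mM and seal 0.3 mL in a 20 mL vial. The spare volume improves activity, probably by taking up inhibitory NO.
4. **Keep the vials motionless**, in darkness at 30 °C. Although shaking speeds gas transfer, it has been found to depress activity in Kuenenia assays. Diffusion should suffice for so thin a layer.
5. Take samples over two to four hours, because dilute extract consumes only around 1 µM nitrite per minute.
6. Divide the linear, blank-corrected rate (µM/s) by protein (mg/mL) to compare samples in nkat/mg.
7. Introduce shaking only if it beats static replicates, with blanks for both. Step 4 rests on narrow evidence, so test it for other organisms, purified enzymes, deeper liquid or much faster reactions.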